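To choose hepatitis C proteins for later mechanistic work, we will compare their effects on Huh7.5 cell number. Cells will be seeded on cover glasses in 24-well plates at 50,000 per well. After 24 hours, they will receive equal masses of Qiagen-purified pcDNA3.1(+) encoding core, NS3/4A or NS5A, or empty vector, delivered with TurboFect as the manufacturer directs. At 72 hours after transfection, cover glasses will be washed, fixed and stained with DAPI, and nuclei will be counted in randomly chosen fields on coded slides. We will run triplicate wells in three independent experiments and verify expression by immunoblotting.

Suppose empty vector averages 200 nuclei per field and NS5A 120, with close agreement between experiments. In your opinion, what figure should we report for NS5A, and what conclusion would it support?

Let's put 120 over 200, which gives 0.60, and ask what separates those wells besides NS5A. TurboFect and plasmid DNA can kill cells or slow growth, so 200 may well be below what untreated cells would reach. But both sets receive the same reagent and the same mass of similarly purified DNA. If that treatment costs each a quarter of its cells, the factor cancels in our ratio.

Would it really cancel? The insert makes the NS5A plasmid roughly a quarter larger, so we deliver about a fifth fewer copies, but reagent toxicity mainly follows the amount of DNA and polymer, which we have matched. To explain the result, the NS5A mixture would have to cost an additional 40% of the cells for reasons unrelated to its product. That is unlikely with the same backbone and purification. Transfection stress might make cells more sensitive to NS5A, but that would still be an effect of expressing it under these conditions. An untransfected well would show how large the stress is, while empty vector remains our proper denominator.

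We should also ask whether the counts track growth evenly. Four days after seeding, the controls may be nearing confluence, allowing slower cultures to catch up. Untransfected cells in the NS5A wells dilute the difference too. Both would tend to make our figure understate the effect on expressing cells, and neither would create the deficit.

So we report that NS5A gave 60% of the empty-vector cell count, a 40% reduction at 72 hours, with the interval calculated from the three experiments' ratios. With expression confirmed, this supports the conclusion that NS5A expression reduces the number of attached Huh7.5 cells in this transient system, and it justifies taking NS5A forward. Whether that comes from slower division, death or detachment is the question for our mechanistic work.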